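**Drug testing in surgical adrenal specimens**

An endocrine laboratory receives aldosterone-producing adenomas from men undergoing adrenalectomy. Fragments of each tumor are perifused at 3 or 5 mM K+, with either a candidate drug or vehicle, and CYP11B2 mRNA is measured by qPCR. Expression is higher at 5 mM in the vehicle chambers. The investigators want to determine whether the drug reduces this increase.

Donor sex is a concern when such fragments come from mice. Female mouse tissue roughly doubles the transcript after 90 minutes at 5 mM K+, while male tissue, on limited evidence, offers no rise to inhibit. These specimens are human adenomas, which can respond when taken from men, and the vehicle chambers confirm that they have. The standard paired analysis therefore applies.

1. Calculate ΔCt for each chamber as the CYP11B2 Ct minus the reference Ct, and average replicate chambers.
2. Within each tumor and treatment, subtract ΔCt at 3 mM from ΔCt at 5 mM to obtain ΔΔCt.
3. Express induction as 2^(−ΔΔCt).
4. Compare drug and vehicle ΔΔCt with a paired test, counting each patient once, and report the confidence interval.

A higher ΔΔCt under the drug indicates weaker induction. Inspect the 3 mM chambers too, in case the drug shifts basal expression. There is no reason to exclude these donors or to wait for specimens from women before answering the question.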